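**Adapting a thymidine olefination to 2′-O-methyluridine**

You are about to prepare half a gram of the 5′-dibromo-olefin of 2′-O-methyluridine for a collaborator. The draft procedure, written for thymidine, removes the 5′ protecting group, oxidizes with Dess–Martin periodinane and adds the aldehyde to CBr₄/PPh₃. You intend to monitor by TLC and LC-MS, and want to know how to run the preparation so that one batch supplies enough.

**What goes wrong.** When its base is unprotected, 2′-O-methyluridine gives an extremely low yield of olefin along with a highly polar compound. The same is true of 2′-deoxy-2′-fluorouridine, although thymidine needs no base protection. The result can look like a slow reaction, but the polar compound does not convert with heat or time, and forcing it wastes material.

**Probable cause.** The uracil probably takes part in a side reaction. The sugar's pucker may bring the aldehyde close to the base, or the free imide may react with CBr₄/PPh₃. Benzoylating N3 should help in either case.

**What to do.** Set the draft aside, including its oxidant, and use the full N3-benzoyl route on the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside.

1. While the 5′ position is still blocked, add benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine. Allow 3–4 hours at room temperature.
2. Cleave the dimethoxytrityl group over one hour, using triethylsilane (3.1 equivalents) and 3% trichloroacetic acid in dichloromethane.
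3. Set up a shield and heat the alcohol in acetonitrile with IBX (2.5–2.6 equivalents) at 85 °C for two hours.
4. Cool and filter the mixture, then remove water from the crude aldehyde by co-evaporation with anhydrous acetonitrile.
5. Let CBr₄ (2 equivalents) and PPh₃ (4 equivalents) react in dry dichloromethane at 0 °C for 30 minutes. Add the aldehyde dropwise without warming, and finish with two hours at room temperature.

Oxidation and olefination together yield about 50–55%, and the entire route about 35%.

**If you need to find the deciding factor.** The benzoyl is the likely explanation for the better yield, though other differences between procedures could matter. Run about 0.1 mmol each of the N3-H and N3-benzoyl alcohols in parallel with shared reagents, taking crude NMR or LC-MS after oxidation and after olefination. Success with only the benzoyl compound confirms the need for protection, and success with both makes it unnecessary. Failure of both points to the oxidation, moisture, reagents or substrate.

For the collaborator's batch, take the benzoyl route and start with at least three times the moles you must deliver.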